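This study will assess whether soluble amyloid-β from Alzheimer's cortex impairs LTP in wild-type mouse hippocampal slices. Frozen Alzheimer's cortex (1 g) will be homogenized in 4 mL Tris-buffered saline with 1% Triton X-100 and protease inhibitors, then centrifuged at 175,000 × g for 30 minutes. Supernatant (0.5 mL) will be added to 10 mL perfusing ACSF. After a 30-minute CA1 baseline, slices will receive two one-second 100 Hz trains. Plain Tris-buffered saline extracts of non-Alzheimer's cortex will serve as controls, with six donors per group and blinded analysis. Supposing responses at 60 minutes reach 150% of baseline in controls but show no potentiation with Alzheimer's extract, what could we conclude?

The two extracts differ in detergent as well as diagnosis, so the first quantity to estimate is how much Triton reaches the slice. Diluting 0.5 mL into 10.5 mL leaves roughly 0.04–0.05%, or 0.6–0.8 mM. That exceeds its critical micelle concentration of about 0.2–0.3 mM, around which membranes become permeable, and ion channels can be disturbed at tens of micromolar. Amyloid-β would probably be picomolar to low nanomolar, at least a hundred thousand times less abundant.

Brain lipid will bind some detergent, but protection would require removing well over 90% of the free Triton. The homogenate contains about 40 mg of Triton against roughly 50 mg of lipid, and mixed micelles remaining in the supernatant release detergent on dilution. The bath therefore supplies around 4 mg to a slice weighing a few milligrams, throughout the baseline. Declining responses and failed potentiation are likely even without amyloid-β.

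Triton also releases membrane-associated amyloid-β and many other proteins, so this extract does not represent the aqueous soluble pool sampled in the controls.

The result would therefore show only that this detergent-containing preparation prevents LTP, most likely through Triton damage. It could not implicate amyloid-β or Alzheimer's disease. Both groups should be extracted in identical detergent-free buffer, with matched protease inhibitors, and checked for stable baselines. Loss of LTP that disappears after amyloid-β immunodepletion, but persists after mock depletion, would then support the intended conclusion. Applying the original Triton buffer alone at the same dilution would directly test the artefact.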